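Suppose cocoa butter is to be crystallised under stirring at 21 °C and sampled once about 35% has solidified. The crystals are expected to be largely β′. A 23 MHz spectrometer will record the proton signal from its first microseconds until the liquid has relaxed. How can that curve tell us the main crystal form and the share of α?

The usual single-sinc, three-term fit miscalls roughly a fifth of the signal α, enough to misname the main form here. Proton signals add, so write the FID-CPMG curve as Σcᵢfᵢ(t), fitting only cᵢ ≥ 0.

Use 20 Gaussians exp[−½(t/T)²] for α (T = 11–13 µs) and 40 terms exp[−½(Bt)²]·sin(At)/(At) for β/β′ (A = 0.145–0.190 µs⁻¹), both linearly spaced. Optimise B from 0.06 µs⁻¹, then fix it. Add 100 log-spaced exponentials each for 17–45 µs (β/β′), 50 µs–2 ms (semisolid) and 2 ms–1.2 s (liquid).

Every function starts at one, so normalised class sums give fractions. Report them semi-quantitatively, confirming the dominant form by diffraction.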